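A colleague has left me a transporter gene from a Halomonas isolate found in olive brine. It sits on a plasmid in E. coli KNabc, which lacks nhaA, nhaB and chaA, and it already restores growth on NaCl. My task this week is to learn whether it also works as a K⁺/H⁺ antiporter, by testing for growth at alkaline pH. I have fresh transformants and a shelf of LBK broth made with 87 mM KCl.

The LBK can stay on the shelf. With that much potassium, KNabc copes with pH 8.0 by itself, and I'd be judging shades of cloudiness. At pH 8.5 the background would disappear, but my brine clone might disappear with it even if it transports potassium. What matters most is using **pH 8.0 with no added KCl**, relying on the potassium already in the broth ingredients.

On Monday I'll make medium containing 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid per litre. Tris base will take one lot to pH 8.0 and another to 7.0. I won't use KCl, NaCl, KOH or NaOH anywhere.

I'll also streak out the empty vector, a proven K⁺/H⁺ antiporter and a Na⁺(Li⁺)-only antiporter. Since my gene apparently handles sodium, I especially need that third control to show that trace sodium can't explain a rescue.

On Tuesday all four strains go into the pH 7.0 medium. When they reach OD600 1.0, I'll dilute them 1:100 into each medium and incubate at 37 °C.

On Wednesday I'll take OD600 at the 24-hour mark. Rescued cells can sit idle for roughly half a day under sodium stress, and I should allow for a similar delay here.

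I need four growing cultures at pH 7.0. At 8.0, I need growth from the proven antiporter and none from either negative. Anything else means scanning pH 7.5 to 8.5 in small steps for the least harsh separation, as trace cations vary by batch.

Support for this protocol is narrow, so I'll follow up either way. Rescue sends me to everted vesicles for acridine orange dequenching with sodium-free KCl. No rescue means repeating with 87 mM KCl, in case the protein binds potassium weakly.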